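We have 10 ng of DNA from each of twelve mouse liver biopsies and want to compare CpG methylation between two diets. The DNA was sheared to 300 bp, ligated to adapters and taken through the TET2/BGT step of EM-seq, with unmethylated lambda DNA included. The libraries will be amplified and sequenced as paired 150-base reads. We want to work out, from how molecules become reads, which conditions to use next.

A strand contributes to an amplified library only if it remains unbroken between its adapters. Suppose heating introduces random breaks at a rate of k per nucleotide per minute. After t minutes, a strand of length L carries an average of kLt breaks, so the intact fraction is exp(−kLt).

Loss therefore grows with length. For scarce DNA of 5–10 kb, this argues for reducing the heat and letting extra formamide separate the strands. It is the likely reason that about 67% formamide at 80 °C yields more long library than 20% at 85 °C.

Here, however, L is about 300. The exponent is one twenty-fifth of that for a 7.5 kb strand, so even heating that broke half of those long strands would leave about 97% of these intact. There is little to rescue, and no benefit has been shown for short-read libraries.

Proceed as usual. Add 4 µL formamide to 16 µL of purified DNA, heat at 85 °C for 10 minutes, chill, deaminate and amplify. Confirm conversion in the lambda reads before comparing diets.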